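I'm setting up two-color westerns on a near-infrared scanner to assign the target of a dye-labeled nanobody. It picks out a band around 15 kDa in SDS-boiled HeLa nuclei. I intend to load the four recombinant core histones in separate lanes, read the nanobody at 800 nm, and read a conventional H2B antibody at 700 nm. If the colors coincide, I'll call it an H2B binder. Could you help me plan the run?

Each color records where a probe binds on the membrane after the proteins have been separated and transferred. Coinciding colors show a shared position, which cannot tell you whether the nanobody needs one polypeptide or two.

The nanobody chromatibody gives a band of this size, yet reacts with loaded H2A–H2B heterodimer and with no single core histone. Its dimer specificity is reproducible in ELISA. The blot pattern rests on unquantified images of that nanobody alone, so yours needs its own test.

1. Add an H2A–H2B dimer lane, which is the change that matters most. Run it beside the single histones and your HeLa sample, matching the amount of each histone between lanes.

2. If you lack assembled dimer, try an equimolar mixture first, keeping your original gel conditions. It is not yet known whether a fresh mixture performs as well.

3. Scan both channels. A conventional H2B antibody that needs no partner will detect both H2B and the dimer lane, giving you a useful comparison with the nanobody.

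4. If only the pair shows at 800 nm, do an overlay. Blot the single histones, block, and incubate replicate membranes with soluble H2A, soluble H2B or buffer. Wash and probe. Partner dependence predicts signal only where H2A and H2B have been combined.

5. Follow with an ELISA, coating wells at 10 µg/ml with single histones, assembled H2A–H2B, H3–H4 tetramers and mononucleosomes. You will need to obtain the complexes for this step.

If the nanobody detects H2B alone, conclude that it needs no partner. If every purified lane is blank in its channel, run a native binding assay before considering modifications or other proteins. If it detects only the pair, and both follow-up assays agree, name the heterodimer as its target.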